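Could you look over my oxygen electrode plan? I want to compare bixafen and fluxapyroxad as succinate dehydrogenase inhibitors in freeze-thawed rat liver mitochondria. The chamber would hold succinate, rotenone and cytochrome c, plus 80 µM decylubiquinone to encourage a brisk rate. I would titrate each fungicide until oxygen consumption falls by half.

Test the supplement before titrating. Decylubiquinone changes bixafen's apparent potency in freeze-thawed HEK293 cells and honeybee mitochondria. If that carries over to liver, your comparison would partly describe your chamber mixture.

Your membranes can respire using their own quinone. Run replicate chambers with solvent or a roughly half-inhibitory fungicide dose, each with and without your decylubiquinone. Subtract oxygen consumption remaining with malonate, then compare percent inhibition. Electrons also cross complexes III and IV, so exclude downstream inhibition before crediting succinate dehydrogenase. Keep the supplement if inhibition matches. If it differs, drop it or quote every potency with its quinone concentration.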